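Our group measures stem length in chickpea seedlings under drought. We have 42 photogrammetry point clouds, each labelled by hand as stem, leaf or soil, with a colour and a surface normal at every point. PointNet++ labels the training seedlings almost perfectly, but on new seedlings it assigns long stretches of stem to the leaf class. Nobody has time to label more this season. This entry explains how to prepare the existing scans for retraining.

Try coordinate jitter strong enough to destroy the seedlings' shapes. Jitter matched to reconstruction error may do almost nothing, probably because the network can still memorise positions.

1. Scale each seedling to unit height and compute normals first, so that they describe the real surface.
2. At every training load, add independent Gaussian noise of standard deviation σ to each coordinate. Turn off clipping, which would cap the noise. Preserve colours, normals and labels so that reliable information remains, and never jitter evaluation clouds.
3. Train at σ = 0, 0.02, 0.04, 0.08 and 0.12, however ruined the clouds look. Noise around a twentieth to a tenth of plant height can add roughly 15 points of stem F1, although chickpea needs its own check.
4. Compare validation stem F1 over several seeds, because class averages dilute the change. Go higher if it is still rising, then choose within the plateau.
5. Check that held-out loss no longer climbs, and confirm on untouched seedlings, because selection flatters validation scores.

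If you use coordinates alone or recompute normals after jittering, include smaller values too, since heavy noise may then do harm.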